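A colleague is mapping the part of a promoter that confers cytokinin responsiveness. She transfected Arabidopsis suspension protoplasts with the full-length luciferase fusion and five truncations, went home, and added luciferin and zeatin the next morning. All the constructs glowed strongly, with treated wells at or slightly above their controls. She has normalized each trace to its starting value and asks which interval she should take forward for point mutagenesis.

She should repeat the assay before choosing an interval. Overnight expression builds a background that can obscure most of the induction, even in cells whose own genes still respond. A truncation that retains the element may therefore resemble one that has lost it, and her normalization cannot fix that. She should transfect in the morning, add luciferin 6 hours after washing, record an hour of baseline, and then apply zeatin or mock. Once the full-length promoter responds clearly, she can compare treated-to-mock ratios of curve area and target the interval whose removal lowers induction.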